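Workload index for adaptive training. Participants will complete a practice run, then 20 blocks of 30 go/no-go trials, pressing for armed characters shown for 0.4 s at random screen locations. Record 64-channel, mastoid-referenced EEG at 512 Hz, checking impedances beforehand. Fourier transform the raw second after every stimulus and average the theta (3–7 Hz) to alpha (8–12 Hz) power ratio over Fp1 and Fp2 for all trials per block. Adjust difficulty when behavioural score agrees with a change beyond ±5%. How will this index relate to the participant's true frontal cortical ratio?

Theta/alpha workload measures rely on the recorded power being mostly cortical, which usually means cleaned EEG or steady fixation, with theta taken near Fz. Your recording lacks those properties. Fp1 and Fp2 sit just above the eyes, targets at random locations provoke saccades, and people tend to blink just after a stimulus or response. Your one-second window catches both.

Would that be enough to matter? Blinks there are roughly 100 μV or more, against roughly 5–10 μV of cortical theta, and eye transients put much more power into 3–7 Hz than 8–12 Hz. A few contaminated trials out of 30 could dominate a block, and one extra blink could cross your 5% threshold. Averaging power won't cancel this, and good impedances won't prevent it. Muscle activity matters less in these bands.

Requiring behavioural agreement limits bad adjustments, but doesn't validate the index, since looking and blinking also change with difficulty and fatigue.

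Expect the index to overestimate the true cortical ratio substantially and by a varying amount, with block changes largely following eye behaviour. It could even fall as workload rises and blinking is suppressed. Record EOG, remove ocular activity before the transform using a correction calibrated on the practice run, and take theta from Fz/FCz. Then reset the threshold from the cleaned variability at fixed difficulty.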